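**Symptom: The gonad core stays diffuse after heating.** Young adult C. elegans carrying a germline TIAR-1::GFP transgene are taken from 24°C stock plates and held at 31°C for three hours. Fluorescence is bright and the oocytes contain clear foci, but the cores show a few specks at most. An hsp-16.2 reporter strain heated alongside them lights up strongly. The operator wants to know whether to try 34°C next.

**Likely cause:** The worms grew up too warm. Rearing at 24°C, although customary for limiting transgene silencing, almost abolishes large core granules. It spares oocyte granules and hsp-16.2 induction, so those controls cannot reveal the problem.

**Remedy:** Correct the culture conditions before changing the heat dose.

1. Raise new, well-fed animals at 20°C from hatching, checking the incubator with a thermometer. Briefly cooling the existing adults may not restore the response.
2. Select mid-L4 larvae and give them another 18–20 hours at 20°C.
3. Repeat the three hours at 31°C on sealed, seeded plates in a water bath, and image at once.

Most heated animals should now have large core granules, while unheated siblings should rarely have any.

**If trouble persists:** Replace a transgene that silences at 20°C with a knock-in or CGH-1 staining. Verify the genotype too, because loss of tiar-1 also leaves CGH-1 granules in oocytes but not cores.

**Limits:** The effect is documented for only one heating regimen. Heat siblings reared at each temperature together to confirm it in your strain.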